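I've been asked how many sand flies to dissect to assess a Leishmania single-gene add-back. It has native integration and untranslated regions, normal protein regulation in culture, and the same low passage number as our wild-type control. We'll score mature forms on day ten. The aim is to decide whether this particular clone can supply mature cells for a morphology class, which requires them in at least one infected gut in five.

Most people would worry about competence fading in long culture, but both lines are at the same low passage.

What catches my eye is validation in one setting and performance in another. Early signs overstate success when further steps remain, and an add-back like this can look normal in culture, even make transcript in flies, and have no detectable protein there. That would undermine a claim that the gene is insufficient.

But we're only deciding whether this clone supplies mature cells, and we'll count those directly. A clone that fails through missing protein is just as unusable as one that fails with it.

So ordinary sampling will do. With no successes among n independent guts, the 95% upper bound is about 3/n, or 10% for thirty. I'll take forty-five infected guts per line across three feeds, allowing some room for batch effects, and accept or reject the clone on those counts.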